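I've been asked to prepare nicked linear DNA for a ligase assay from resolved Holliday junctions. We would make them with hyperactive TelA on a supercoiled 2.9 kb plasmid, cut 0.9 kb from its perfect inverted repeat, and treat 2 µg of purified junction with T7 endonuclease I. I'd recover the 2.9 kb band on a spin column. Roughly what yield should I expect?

The yield calculation assumes that an enzyme stops after a set number of cuts, although that number comes from substrates without this symmetry. In any preparation whose product is a partly cut structure, further cutting diverts material into smaller pieces while the starting material disappears just as expected.

My product is one long arm still attached to one short arm. Treating junction consumption as product formation would have me promise far too much, and then blame the column.

T7 endonuclease I converts this kind of TelA junction predominantly into separate arms, consistent with four-strand cleavage, even in short digests of purified material. Whether symmetry causes that is unsettled, and changing the central bases isn't a reliable escape. Most of my DNA should therefore land at 2.0 and 0.9 kb, with a minority shared among 2.9, 4.0 and 1.8 kb. The evidence is too qualitative for a percentage.

Before committing the batch, I'll test small aliquots with reduced nuclease over several times, beside an untreated aliquot. I'll quote a yield only after measuring the 2.9 kb band.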